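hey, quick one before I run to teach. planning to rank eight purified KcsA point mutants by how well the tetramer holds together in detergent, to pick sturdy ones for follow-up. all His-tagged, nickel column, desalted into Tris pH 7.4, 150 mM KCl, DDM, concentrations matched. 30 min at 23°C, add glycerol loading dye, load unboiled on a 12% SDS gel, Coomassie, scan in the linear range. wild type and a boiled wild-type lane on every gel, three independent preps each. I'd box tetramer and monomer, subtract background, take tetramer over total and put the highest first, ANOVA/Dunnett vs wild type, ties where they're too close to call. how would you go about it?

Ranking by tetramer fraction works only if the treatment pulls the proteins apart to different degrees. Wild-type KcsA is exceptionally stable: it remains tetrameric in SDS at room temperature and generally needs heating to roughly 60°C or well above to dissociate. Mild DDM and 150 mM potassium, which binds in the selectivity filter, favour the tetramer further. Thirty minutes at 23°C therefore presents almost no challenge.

The real test comes in the gel, where SDS separates weakened tetramers from those that hold. Several mutants may tie with wild type near the maximum, but the aim is to pick sturdy ones, and all of those would qualify. Melting temperatures would be an optional refinement.

Does more surviving oligomer mean the right thing here? It can mislead when used to infer activity in a protein whose healthy form mostly dissociates. Defective human G6PD can persist as a distorted dimer, for instance, though this is not seen uniformly across labs and should be checked against a wild-type baseline. With KcsA, the normal folded tetramer survives SDS, and staying assembled is itself the property being ranked. The wild-type and boiled lanes verify both band positions, and matched potassium, detergent and protein keep the comparison fair.

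Go ahead as planned, ranking by tetramer over total across the three preps, highest first, with ties where the differences are unresolved.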